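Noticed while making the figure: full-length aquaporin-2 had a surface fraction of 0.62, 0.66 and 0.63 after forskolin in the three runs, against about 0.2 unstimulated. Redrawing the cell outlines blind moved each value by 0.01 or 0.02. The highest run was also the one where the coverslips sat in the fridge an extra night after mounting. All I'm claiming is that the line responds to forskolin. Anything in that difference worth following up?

No, there's nothing in that difference worth following up. Values of 0.62, 0.66 and 0.63 are very close agreement for three runs of an imaging assay. The whole spread is 0.04, while forskolin raises the surface fraction by about 0.44, roughly ten times as much.

Redrawing the outlines alone moves a value by 0.01 or 0.02, and ordinary variation in cells and staining easily covers the rest. That blind check also shows that the response doesn't depend on how you drew the boundaries.

The extra night in the fridge doesn't need its own experiment. One run has to be the highest, and fixed, mounted coverslips generally keep well for another night in the cold and dark. Even if storage accounted for that run's entire lead, the other two would support the same conclusion. Keep all three and leave the storage detail in your notebook.

For the figure, plot each run's unstimulated and forskolin values as a connected pair, so readers can see the response repeat. Give n as three independent experiments, list the cells measured per run in the legend, and mention the blind redraw in the methods. If you need a statistical test, use a paired t test on the run means.

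You could write, "Forskolin increased the aquaporin-2 surface fraction from approximately 0.2 to 0.64 ± 0.02 (mean ± SD, three independent experiments)." Your line responds to forskolin, and you can finish the figure.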